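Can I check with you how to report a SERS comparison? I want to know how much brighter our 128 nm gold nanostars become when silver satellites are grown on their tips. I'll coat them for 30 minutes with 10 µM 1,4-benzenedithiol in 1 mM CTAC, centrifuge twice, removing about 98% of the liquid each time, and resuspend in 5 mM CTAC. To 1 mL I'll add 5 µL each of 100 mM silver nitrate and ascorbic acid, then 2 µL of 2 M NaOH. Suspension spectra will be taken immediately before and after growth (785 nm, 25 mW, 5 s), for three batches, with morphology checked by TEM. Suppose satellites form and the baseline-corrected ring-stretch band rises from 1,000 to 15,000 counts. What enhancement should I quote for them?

Your comparison uses the same stars and the same bound reporter before and after growth, so particle number and washing losses should cancel. The additions total 12 µL in 1 mL, a dilution of only about 1%. What matters is whether anything besides the satellites changes enough to compete with a fifteenfold rise.

Free silver particles could nucleate and contribute their own signal, but they would need reporter. Two washes leave about 10 µM × 0.02 × 0.02, or 4 nM, in solution. For a typical star suspension, I would roughly estimate the bound reporter at hundreds of nanomolar to a micromolar. Thiolate bound to gold is unlikely to transfer much during a brief growth step, and isolated small silver particles enhance weakly at 785 nm. That trace of free reporter would need exceptionally strong hot spots to rival molecules already sitting in the gold-silver junctions.

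Aggregation could also brighten the sample, but 5 mM CTAC is present in both measurements and should keep the stars dispersed after this modest addition of electrolyte. Growth may also shift the plasmon and change how much laser and Raman light the suspension absorbs, which would not cancel exactly. That could adjust the figure, but explaining it would require a drastic fall in attenuation, which adding silver is unlikely to produce. Extinction spectra before and after would show either effect.

I would quote an approximately 15-fold increase in the benzenedithiol ring-stretch intensity after satellite growth, relative to the same coated stars beforehand, at 785 nm, 25 mW and 5 s. Give the mean and spread of the three paired ratios. Describe it as the brightness gain of the suspension, including any resonance shift and chemical contribution from silver binding. It is not an absolute SERS enhancement factor, which would require a normal Raman reference and molecule counts.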